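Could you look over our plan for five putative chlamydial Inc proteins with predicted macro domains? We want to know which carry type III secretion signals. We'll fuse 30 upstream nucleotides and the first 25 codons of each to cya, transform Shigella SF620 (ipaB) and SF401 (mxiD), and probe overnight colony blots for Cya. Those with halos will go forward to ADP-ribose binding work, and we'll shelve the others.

Advance anything with a halo in SF620 alone, but test all the halo-negative fusions in liquid before shelving them. Most Inc fusions that look blank on colonies turn out to be secreted in broth, so your plan could discard good candidates.

1. Grow each of those constructs to exponential phase in both strains.
2. Spin down the cells and concentrate the supernatant 25-fold relative to the pellet.
3. Immunoblot both fractions for Cya.
4. Reprobe every blot. cAMP receptor protein must remain in the pellet, excluding lysis, and IpaD must appear in the SF620 supernatant, showing that the apparatus works.

A practical way to score is to weigh each supernatant band against how much fusion was made. A clear share released only by SF620 is a signal. No band, or just a trace from a very abundant fusion, is "no signal detected." Repeat any construct that fails to express, fails a control or is also released by SF401.

Then take the positives from both assays into your binding work.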